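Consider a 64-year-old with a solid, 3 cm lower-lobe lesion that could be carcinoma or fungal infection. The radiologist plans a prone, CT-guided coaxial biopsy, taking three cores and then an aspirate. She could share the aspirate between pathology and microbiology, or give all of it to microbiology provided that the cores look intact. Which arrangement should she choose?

The second arrangement drops a weaker test whenever the material for a stronger one looks satisfactory. Such a rule is safe only if the weaker test has nothing to add in those cases. When two methods overlook different cases, and a miss cannot be recognised at the time, the rule discards useful evidence.

In this patient, an intact core would show that tissue had been obtained, but not that it contained the tumour. A benign report could send her towards antifungal treatment while cancer cells went unexamined in the aspirate.

Aspirate cell blocks detect fewer cancers overall than cores, but adding one cuts missed malignancies by about half. Roughly a third of the cancers gained have cores read as benign. These estimates are retrospective, and the reason for the disagreement is unsettled.

She should therefore share the aspirate. With the cores in 10% formalin, she removes the gun, checks position against the initial images, and aspirates directly through the introducer. The culture portions stay sterile and unfixed, and the rest goes into formalin for a paraffin cell block. No best split is known, so she agrees minimum volumes with both laboratories beforehand and treats malignancy in either specimen as positive.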